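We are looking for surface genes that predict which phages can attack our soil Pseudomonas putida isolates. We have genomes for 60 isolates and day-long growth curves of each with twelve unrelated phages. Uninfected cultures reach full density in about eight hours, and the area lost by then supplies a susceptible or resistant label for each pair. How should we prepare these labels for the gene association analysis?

Your labels are fixed at hour eight, leaving sixteen hours in which lysis goes uncounted. Isolates that lyse then would enter the analysis as resistant and blur real associations.

Let C(t) and I(t) be control and infected densities, and define R(T) = ∫₀ᵀ I(t) dt / ∫₀ᵀ C(t) dt. If visible lysis starts at time L, and the curves coincide beforehand, then R(T) = 1 for every T ≤ L, however complete the eventual killing.

Imagine a control climbing linearly from near zero to OD 1 at eight hours and holding there. Its 24-hour area is 20. An infected culture that follows it until hour ten, then falls to 0.1 by hour twelve and stays there, accumulates 6 + 1.1 + 1.2 = 8.3. Thus R(8) is 1, while R(24) is about 0.4.

Therefore, label pairs susceptible when R(24) < 0.8, checking that threshold against control scatter. Keep the earliest T with R(T) < 0.8 as a separate speed trait. Late lysis is documented for few phages, so inspect the relabelled curves and confirm them by plating before testing genes.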